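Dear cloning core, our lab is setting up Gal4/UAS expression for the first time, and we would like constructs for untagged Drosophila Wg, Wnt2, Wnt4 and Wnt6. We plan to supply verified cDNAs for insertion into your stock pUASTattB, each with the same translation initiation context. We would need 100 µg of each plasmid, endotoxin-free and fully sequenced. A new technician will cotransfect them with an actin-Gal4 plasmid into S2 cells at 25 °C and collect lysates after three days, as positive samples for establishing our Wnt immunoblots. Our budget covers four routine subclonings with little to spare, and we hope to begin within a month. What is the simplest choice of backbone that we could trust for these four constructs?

Our natural choice is stock pUASTattB, so let's see whether anything about this experiment could defeat it. It needs Gal4, which we are cotransfecting, and its attB site and white marker are harmless passengers in a transient transfection. Its poor performance in the female germline is irrelevant to S2 cells.

Could expression be too weak? The vector has five UAS sites and an SV40 trailer containing the small t intron, which can make transcripts susceptible to nonsense-mediated decay. A backbone with more sites, translational enhancers and a different trailer could give us more protein. However, we only need a detectable band, and many plasmid copies driven by actin-Gal4 for three days should supply that despite some transcript loss. We aren't comparing potency or purifying protein, so unequal yields among the four are acceptable.

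Could the proteins end up in the wrong fraction? Wnts are secreted, and their lipid modification and dependence on Wntless can make recovery from medium difficult. But we are collecting lysates, and much overexpressed Wnt stays in the secretory pathway or on the cell surface. We need neither efficient secretion nor signaling activity, so there is no reason to coexpress processing factors.

Would a direct actin or metallothionein promoter be simpler for a new technician? Either would remove one plasmid from the mix, but cotransfected plasmids largely enter the same cells, and metallothionein adds a copper induction. We also have little reason to need inducibility over just three days. Neither gain justifies sourcing another vector on this budget.

That leaves detection. With untagged proteins, a blank lane could mean either poor expression or a poor antibody, and endogenous protein or cross-reactivity could give a misleading band. Changing the backbone would not settle antibody specificity, whereas a matched negative lysate would show us which bands depend on the insert.

So we would use stock pUASTattB for all four, as proposed, and run an empty-vector plus actin-Gal4 lysate alongside. We are highly confident that the backbone is adequate and expect usable positive samples, most surely for Wg, with the other three depending mainly on their antibodies.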